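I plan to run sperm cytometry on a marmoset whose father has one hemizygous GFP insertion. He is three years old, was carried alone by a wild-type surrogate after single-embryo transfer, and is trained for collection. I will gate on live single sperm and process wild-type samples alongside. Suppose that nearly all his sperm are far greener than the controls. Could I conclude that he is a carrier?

Autofluorescent dead cells and clumps are the obvious objection, but your gates exclude them.

You would still be inferring a gene from its product, and stable products can be picked up from elsewhere. A non-transgenic marmoset can have fluorescent sperm after sharing fetal blood with a carrier, possibly because the sibling's immune cells deposit protein. Such males need PCR on sperm and on fibroblasts depleted of blood cells.

Borrowing requires a donor, though, and yours had no companion in the womb and a surrogate without the gene. You can read a clear GFP signal as his own and call him a carrier. Developing sperm share protein, so nearly all may glow while half hold the insertion. Pair him as usual and plan on 50% transmission.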